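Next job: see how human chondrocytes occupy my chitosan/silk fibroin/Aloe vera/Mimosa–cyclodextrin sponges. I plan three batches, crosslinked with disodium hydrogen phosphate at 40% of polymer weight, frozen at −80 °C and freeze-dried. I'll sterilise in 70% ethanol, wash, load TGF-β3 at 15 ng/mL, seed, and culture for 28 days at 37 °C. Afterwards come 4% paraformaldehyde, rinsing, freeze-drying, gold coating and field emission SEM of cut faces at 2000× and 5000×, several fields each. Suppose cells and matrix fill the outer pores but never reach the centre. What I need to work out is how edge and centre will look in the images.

Let's start with what SEM needs: cells must look different from their support. That is easy on a smooth, stable surface, but we have a polymer sponge that could change over 28 days. Could its debris pass for tissue? It would have to fill pores with cell-sized bodies and mesh. Ethanol stabilises silk fibroin, and chitosan degrades slowly in ordinary medium, so we mostly expect soluble extracts and phosphate to leach, leaving some pitting and flakes.

We are also freeze-drying a very wet matrix. Ice will shrink cells and turn matrix into lace, while leftover buffer can leave crystals. That costs fine detail, but with a final water rinse, occupied pores should still differ clearly from empty ones.

At the edge, we should see rounded or flattened cells, roughly 10–20 µm across, partly buried in fibrous or sheet-like material that coats walls and bridges pores. In the centre, we should see open pores with bare, comparatively smooth walls and occasional polymer strands or flakes. At these magnifications a field may cover less than one pore, so let's add a low-power overview to locate each field, and an unseeded sponge cultured alongside to identify ambiguous textures.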